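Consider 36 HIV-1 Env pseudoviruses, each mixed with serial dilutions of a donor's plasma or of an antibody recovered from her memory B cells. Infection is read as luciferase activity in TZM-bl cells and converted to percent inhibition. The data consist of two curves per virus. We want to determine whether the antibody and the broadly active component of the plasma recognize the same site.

Suppose only T percent of a virus population is susceptible to the antibody. At concentration c, the blocked share of those particles is 1/[1 + (m/c)^h], with midpoint m and slope h. Observed inhibition is therefore y = T/[1 + (m/c)^h].

Rearranging gives c = m × [y/(T − y)]^(1/h), which requires y < T. Thus a plateau below 50% has no IC50 despite real recognition, and IC50 coverage understates breadth.

When several freely fitted plateaus fall near or below 50%, set y = 20 throughout:

IC20 = m × [20/(T − 20)]^(1/h).

Accept only reproducible, dose-dependent crossings within the tested range. Twenty is a thinly supported convention, so verify that an irrelevant antibody never crosses it and weak antibodies do not become broad. Otherwise, raise it above their scatter.

Shared targeting predicts that the same viruses respond to both samples, with low IC20 accompanying high plasma ID50. Test for a strongly negative Spearman correlation, tying resistant viruses as weakest, and confirm that epitope mutants escape both.

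The equation also sets a limit: an antibody with T below 50 cannot itself generate the plasma ID50.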